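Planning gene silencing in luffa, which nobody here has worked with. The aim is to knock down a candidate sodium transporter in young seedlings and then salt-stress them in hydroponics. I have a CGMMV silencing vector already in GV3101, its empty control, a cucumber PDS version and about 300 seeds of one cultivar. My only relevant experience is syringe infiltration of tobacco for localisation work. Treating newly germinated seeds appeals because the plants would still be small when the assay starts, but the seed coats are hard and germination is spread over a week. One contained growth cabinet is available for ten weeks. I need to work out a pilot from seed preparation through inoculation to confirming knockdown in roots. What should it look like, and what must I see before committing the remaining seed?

I'd spend about 110 seeds and five weeks comparing a sprout soak with cotyledon infiltration, leaving five weeks for the experiment. Start cloning a unique 200 to 300 bp transporter fragment now, and check that the cucumber PDS insert shares several perfect stretches of 21 bases or more with luffa.

- Clip each coat away from the pointed end, surface sterilise, soak overnight and germinate on damp paper at 28 to 30 °C. Clipping should tighten germination. Inoculate in daily batches when radicles reach 3 to 5 mm, spreading each batch across treatments.
- Resuspend fresh cultures in 10 mM MES at pH 5.6, 10 mM magnesium chloride and 200 µM acetosyringone, and leave for three hours.
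- Peel the sprouts and soak them half covered for 24 hours in the dark, using 15 each for PDS at OD 0.2, 0.4 and 0.6. Leaf infiltration densities of 0.8 to 1.0 can sharply reduce the share of plants silenced in a soak this long. I'd expect about 0.4 to be best, though luffa may differ. Syringe another 15 through the cotyledon undersides at 0.8, as you would tobacco.
- Give each treatment eight empty vector plants, and keep six untreated. Add the transporter construct if it is ready, soaking at 0.4.
- Grow at 23 to 25 °C with 16 hour days, moving to aerated half strength Hoagland solution once established. CGMMV spreads through water and handling, so separate the tanks and change gloves between constructs.
- Score bleaching at weeks two to four. Run qPCR on individual root systems from at least five plants per group, using two reference genes and primers outside the insert.

Before committing, I'd want about 70% of inoculated plants bleaching, reasonably healthy empty vector plants and at least 60% root knockdown, ideally of the transporter itself, lasting through your intended assay window. White leaves do not prove root silencing, and root PDS may be too low to measure well.

If only infiltration works, use it and accept slightly older plants. If neither silences roots, switch to hairy root RNAi. Try 50, 100 and 150 mM NaCl on spare controls to choose your salt dose.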